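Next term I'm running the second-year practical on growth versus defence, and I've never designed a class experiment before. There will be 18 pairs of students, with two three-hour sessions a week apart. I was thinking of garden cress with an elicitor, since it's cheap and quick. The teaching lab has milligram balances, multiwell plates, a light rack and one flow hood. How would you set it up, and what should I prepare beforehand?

I would use cress with flg22, but pilot it first, because its response is less established than that of Arabidopsis.

1. Six weeks ahead, test 0, 0.1 and 1 µM on your light rack, alongside Arabidopsis Col-0. If flg22 reduces cress weight by less than about 30%, consider the effect too small and use five-day-old Arabidopsis, weighed in pools.

2. Allow one 24-well plate per pair, with eight seedlings per dose and 1 mL per well. One milligram of flg22 covers everything. Freeze it as 100 µM aliquots.

3. Prepare a litre of sterile half-strength MS, omitting sucrose so that students can work at the bench. Omit it in the pilot too, since sucrose can mask flg22 growth inhibition in poppy and might in cress. Use the hood yourself to dispense coded solutions.

4. Two days ahead, germinate about 900 seeds on sterile damp paper. Cress turns slimy when wet, so rehearse any bleaching.

5. In session one, students transfer matched seedlings, keeping shoots above the liquid, and seal plates with micropore tape.

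6. In session two, they measure roots, blot and weigh each treatment as a pool, and analyse class data with pairs as blocks.

Set up three spare plates for mishaps. To show defence as well as its cost, pilot a guaiacol peroxidase assay on the weighed seedlings, comparing colour development per unit weight.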